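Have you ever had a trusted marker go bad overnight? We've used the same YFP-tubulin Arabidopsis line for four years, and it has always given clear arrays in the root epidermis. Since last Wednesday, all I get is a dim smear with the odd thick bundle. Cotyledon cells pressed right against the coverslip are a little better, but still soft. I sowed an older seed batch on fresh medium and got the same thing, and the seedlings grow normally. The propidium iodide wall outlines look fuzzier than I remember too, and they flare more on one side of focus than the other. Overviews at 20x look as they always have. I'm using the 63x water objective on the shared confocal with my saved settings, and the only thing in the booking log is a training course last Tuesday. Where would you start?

Start with the correction collar on the 63x, which may have been turned during the course. Asymmetric flare through focus suggests spherical aberration, and fuzzy propidium iodide with normal 20x images points to that objective. Saved settings won't reset a manual collar.

1. Set the collar to your coverslip thickness, about 0.17 mm for No. 1.5, using the correct temperature scale. Fine-tune on a stained wall, refocusing after each nudge, until it is brightest and sharpest.

2. If that fails, look for oil on the front lens, another common legacy of courses. Clean it by the facility's method and apply fresh, bubble-free water.

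3. Check that nobody has swapped the coverslip box, that you haven't picked up two stuck together, and that the root lies close to the glass.

4. Confirm that the pinhole is near 1 Airy unit and that no DIC prism has been left in.

If it's still soft, ask the facility manager to take a stack of subresolution beads and inspect the objective for damage. Imaging the same slide on another high-NA system will confirm the line is fine and keep you working. The odd thick bundle is probably just what stays visible when fine microtubules blur out. Once it's fixed, note the collar position and check it each session.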